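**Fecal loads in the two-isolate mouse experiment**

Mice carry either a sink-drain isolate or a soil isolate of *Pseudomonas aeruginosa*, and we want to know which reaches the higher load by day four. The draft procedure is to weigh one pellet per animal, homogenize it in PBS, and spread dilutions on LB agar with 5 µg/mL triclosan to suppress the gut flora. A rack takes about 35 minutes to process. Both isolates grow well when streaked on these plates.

The detail that matters is the half hour in PBS immediately before triclosan. Either is harmless alone, but together they can keep living cells from forming colonies. One strain may read tenfold or more too low in feces while another is unaffected, which looks like a colonization difference. A streak that skips PBS cannot reveal this.

1. **Change the plates to Vogel–Bonner minimal (VBM) agar without triclosan.** It selects by metabolism and recovers PBS-exposed cells. If triclosan plates are required, use LB broth for every wash, homogenization and dilution instead. Work quickly and keep tubes cool to limit growth, and validate this alternative in feces, since its support comes from pure cultures.
2. **Test both isolates first.** Process three independent cultures of each in PBS and in LB, at your real timing and temperature. Plate on plain LB and the selective agar, then divide selective by plain counts. Choose a combination with a ratio near one. The evidence comes from one laboratory, so your own check matters.
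3. **Plate feces from uninoculated mice.** This shows whether the agar suppresses their normal flora.
4. **Homogenize each weighed pellet in 1 mL.** Dilute serially, 20 µL into 180 µL, and plate several dilutions so that you can compare them.
5. **Look for a tenfold fall at each step.** The loss appears to depend on plating density, so a lawn can be followed by an almost empty plate. If this happens, repeat on VBM.
6. **Convert to load.** CFU/g = colonies × dilution factor × homogenate mL ÷ (plated mL × sample grams). Dividing by weight makes different pellets comparable.

Do not rescue the draft procedure with a fixed multiplier, because no single value fits all strains and densities. The mechanism is unknown, so saline and other buffers also need validation before use.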